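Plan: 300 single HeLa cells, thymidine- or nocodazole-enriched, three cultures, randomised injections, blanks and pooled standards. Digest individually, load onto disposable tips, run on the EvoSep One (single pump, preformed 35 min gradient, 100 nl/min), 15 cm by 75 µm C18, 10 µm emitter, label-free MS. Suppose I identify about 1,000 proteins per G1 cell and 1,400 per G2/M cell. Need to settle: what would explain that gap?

Start with what goes into each well. A G2/M cell holds up to roughly twice the protein of an early G1 cell, and at single-cell input many peptides sit near the detection limit. Wells and tips also retain some peptide, which costs smaller samples proportionally more and amplifies a real input difference.

The drugs do more than synchronise. Thymidine holds cells at G1/S or in early S while they keep growing, which would tend to narrow your gap. Nocodazole arrest brings rounding, nuclear envelope breakdown and some stress. That could alter extraction, but with proper lysis it is unlikely to supply 400 extra proteins.

Flow drift at 100 nl/min, or a deteriorating emitter, could change identification counts. However, it would have to favour one group consistently by about 40%. Randomised injections prevent that alignment, the preformed gradient avoids low-flow mixing errors, and your pooled standards would reveal drift.

The likeliest explanation is that larger G2/M cells deliver more peptide, lifting more proteins above the detection threshold. Most of the extra 400 will be present but undetected in G1, with a minority truly cell-cycle regulated. Plot identifications against summed, unnormalised peptide signal, and expect both groups to follow approximately one curve.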